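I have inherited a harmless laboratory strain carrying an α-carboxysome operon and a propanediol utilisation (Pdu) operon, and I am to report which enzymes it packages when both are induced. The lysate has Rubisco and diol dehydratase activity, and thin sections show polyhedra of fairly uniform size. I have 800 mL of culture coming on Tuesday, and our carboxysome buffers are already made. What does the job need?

I should halve the culture before lysis, run each compartment's own purification unchanged, and assay both enzymes in both products. Uniform size tempts me to do one preparation, but each procedure can recover its own particles and leave the other enzyme undetectable. Nobody knows why, so I cannot trust a compromise recipe.

One half gets sonicated in Tris-EDTA-magnesium-bicarbonate buffer with 10% CelLytic B. I will clarify at 12,000 × g, pellet at 47,000 × g, and run a 10–50% sucrose gradient at 105,000 × g for 30 minutes, blotting for carboxysomes near 40%.

The other half gets the Pdu treatment, which is 50 minutes of gentle lysis in high-salt propanediol buffer with B-PER II, lysozyme and DNase. I will clarify at 12,000 × g, pellet at 20,000 × g for 20 minutes, then wash and clear.

Both products also need blots for both shell families and electron microscopy. This selectivity is documented in only one host, so I will put single-operon strains through both routes. Before calling any enzyme unpackaged, I will search the discarded fractions.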